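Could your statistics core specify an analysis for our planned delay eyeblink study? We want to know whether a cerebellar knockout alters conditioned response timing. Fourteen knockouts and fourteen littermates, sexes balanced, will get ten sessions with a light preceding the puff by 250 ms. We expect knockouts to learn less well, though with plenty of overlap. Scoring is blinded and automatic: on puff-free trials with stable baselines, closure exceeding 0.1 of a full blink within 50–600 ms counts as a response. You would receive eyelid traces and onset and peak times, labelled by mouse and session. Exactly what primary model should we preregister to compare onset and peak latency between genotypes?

The expected learning deficit matters because weaker learners usually make smaller responses. With identical time courses, a closure reaching 0.8 crosses the 0.1 threshold an eighth of the way up, while one reaching 0.2 crosses halfway up. A threshold onset could therefore make knockouts look late with no change in timing. Blinding cannot remove that bias.

Can the traces fix it? Keeping 0.1 for detection but measuring onset at a fixed fraction of each response's own peak removes the scaling effect. Peak time does not have that artifact, and puff-free trials exclude reflex contamination.

Is rescaling enough? Timing can itself change with learning, and when true responses are rare, spontaneous blinks make up more of the accepted events. Both latencies could thus reflect proficiency. The expected overlap allows comparison at similar performance, which reduces that risk. Balanced sexes raise no comparable concern, but replication must rest on the 28 mice.

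I would preregister onset as the last upward crossing of 20% of baseline-subtracted peak amplitude before the peak. Using all response-positive, puff-free trials, fit a separate linear mixed model for each latency. The fixed effects are genotype, sex, categorical session, trial amplitude centered within mouse, mouse mean amplitude, and that mouse's response rate in that session. Include random intercepts for litter, mouse and session within mouse. Fit by restricted maximum likelihood and test genotype two-sided with Kenward–Roger degrees of freedom, applying Holm correction across the two outcomes at 0.05. Report differences in milliseconds with confidence intervals.

Because genotype may itself affect performance, state the target explicitly as the timing difference at comparable response size and frequency. That is the comparison which addresses whether knockouts mistime their responses beyond simply learning less.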